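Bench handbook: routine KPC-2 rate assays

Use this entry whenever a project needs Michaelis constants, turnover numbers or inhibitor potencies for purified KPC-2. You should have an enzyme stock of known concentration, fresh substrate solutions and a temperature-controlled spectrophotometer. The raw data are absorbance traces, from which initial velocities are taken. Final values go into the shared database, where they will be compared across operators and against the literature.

1. Do not default to 50 mM phosphate. It acts as a competitive inhibitor of KPC-2 (Ki approximately 7 mM), making Km and IC50 several times too high even when fits look flawless.
2. Dissolve 1.19 g HEPES free acid, 4.38 g NaCl and 50 mg BSA. Adjust to pH 7.0 with NaOH at assay temperature and bring to 500 mL. This gives 10 mM HEPES, dilute enough to interfere very little.
3. Total the phosphate contributed by all stocks. Staying under 0.5 mM holds the predicted error below 10%.
4. Validate the buffer with replicate saturation curves at several strengths spanning 10 to 100 mM, all at one pH. Top up with NaCl to equal ionic strength (I = ½Σcz², counting counterions), since salt alone shifts rates.
5. Fit the set globally to v = Vmax[S]/(Km(1 + [B]/Ki) + [S]), where [B] is buffer concentration. Competition appears as growing Km with stable kcat. Work well below the fitted Ki.
6. Record buffer identity, concentration and salt, because constants are comparable only when these agree.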